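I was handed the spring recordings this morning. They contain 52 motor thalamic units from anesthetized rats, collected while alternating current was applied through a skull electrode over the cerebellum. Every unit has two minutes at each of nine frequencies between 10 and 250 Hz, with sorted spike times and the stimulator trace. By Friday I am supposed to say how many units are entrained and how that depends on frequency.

I can't rely on the ordinary phase-locking value alone. Cerebellar stimulation often locks thalamic spikes to two phases half a cycle apart, especially at the most effective frequencies, and their vectors cancel. My best responders could score almost zero.

For every unit and frequency, I'll plot the N spike phases θ and compute both |mean(exp(iθ))| and |mean(exp(2iθ))|, since doubling puts opposite peaks together. I'll count a response when the larger exceeds a conservative 4.2/√N, check that my conclusions survive other cutoffs, and show both frequency curves on Friday.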